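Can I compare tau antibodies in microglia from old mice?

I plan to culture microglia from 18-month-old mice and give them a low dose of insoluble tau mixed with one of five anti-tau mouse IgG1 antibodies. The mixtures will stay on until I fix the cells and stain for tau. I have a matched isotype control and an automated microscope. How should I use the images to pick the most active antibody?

Best answer: Check which way activity moves the signal before picking the brightest wells. In neonatal mouse primary microglia under such exposure, active IgG1 antibodies dim the cells, since staining reflects entry minus loss. Preventing Fcγ receptor engagement can raise staining to about twice that seen without anti-tau antibody, so brightness can put the wrong antibody first.

Run your complexes with and without about 3 µg/ml anti-CD16/CD32, added 1.5 hours beforehand and again with the complexes. Measure tau spot area per viable cell at your usual endpoint. If blockade brightens the cells, rank the unblocked wells by 1 − (candidate/isotype) within each preparation. If it dims them, brightness is a reasonable readout of receptor-dependent activity.

Follow-up: Is that sure to work in aged cells?

Reply: You can rely on the dimming in neonatal cells, where it holds for several mouse IgG1 antibodies. It isn't established in adult microglia, so for you, ranking by lowering is worth trying with the check attached. Put blocked wells on your first plate and let them set the scoring direction.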